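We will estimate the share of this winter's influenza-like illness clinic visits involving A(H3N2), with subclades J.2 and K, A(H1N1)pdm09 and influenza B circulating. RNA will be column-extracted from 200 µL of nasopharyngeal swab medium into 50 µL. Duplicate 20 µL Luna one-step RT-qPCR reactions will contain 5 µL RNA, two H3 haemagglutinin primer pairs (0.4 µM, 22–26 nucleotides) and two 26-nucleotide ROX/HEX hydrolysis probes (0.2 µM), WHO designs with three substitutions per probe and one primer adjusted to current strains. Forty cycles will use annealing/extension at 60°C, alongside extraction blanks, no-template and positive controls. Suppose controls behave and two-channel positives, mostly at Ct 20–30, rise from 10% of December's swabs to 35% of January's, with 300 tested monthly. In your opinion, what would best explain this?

Positives rose from 30 to 105 of 300 swabs, far beyond sampling noise, and clean blanks with Ct values of 20–30 argue against contamination or late background fluorescence. Could the modified oligonucleotides be detecting H1N1 or influenza B? That would require both primers and a probe to bind at 60°C, in each of two assays. Those viruses' haemagglutinin genes are far too divergent from H3 for a few substitutions towards current H3 strains to allow this. The best explanation is a real increase in A(H3N2), whose share of sampled influenza-like illness visits rose 3.5-fold, from 10% in December to 35% in January.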